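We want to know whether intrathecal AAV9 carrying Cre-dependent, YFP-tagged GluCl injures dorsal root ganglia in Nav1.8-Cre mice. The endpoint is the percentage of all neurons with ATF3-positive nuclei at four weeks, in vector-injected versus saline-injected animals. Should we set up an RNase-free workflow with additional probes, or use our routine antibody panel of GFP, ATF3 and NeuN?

Your panel includes a stain for a sparse tagged protein, and such stains can miss cells that lie close to background. Tagged GluCl may well be undercounted here, probably because the fusion accumulates poorly. If you needed the fraction expressing it, I'd recommend hybridisation for its mRNA.

For missed cells to mislead you, though, GFP status would have to enter the calculation. Your groups are defined by what was injected, your numerator by ATF3, and your denominator by NeuN. A neuron contributes identically whether or not its tag shows up. Use the routine panel, score blind, and compare the percentages with each mouse as one replicate.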